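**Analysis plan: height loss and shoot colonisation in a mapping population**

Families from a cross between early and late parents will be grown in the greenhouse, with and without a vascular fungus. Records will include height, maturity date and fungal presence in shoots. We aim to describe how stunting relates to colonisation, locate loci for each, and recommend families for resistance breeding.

The usual approach treats stunting as a sign of heavy colonisation, or declares the traits independent if their loci differ. Both readings ignore development time. In Arabidopsis with Verticillium, slow families can be both more stunted and less colonised, so choosing the healthiest-looking families can mildly favour fungal spread. We will estimate this indirect path before interpreting either trait.

1. Development time, D, will be days to maturity in mock-inoculated plants, because infection accelerates slow families more.

2. Relative height, H, will be mean inoculated height divided by mean control height, which compensates for inherited dwarfing.

3. Colonisation, C, will be measured at each family's first fruit maturity, since shoot invasion begins around flowering. We will use the percentage of shoot tips yielding fungus on agar, adding quantitative PCR to separate heavily colonised families.

4. Our central prediction for r(H,C) will be r(H,D) × r(C,D). Two moderately negative correlations would give about +0.3, a loose tendency for less stunted families to carry more fungus.

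5. The remaining association will be the partial correlation, [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)], with an interval from bootstrapping families. A value near zero will be reported as consistent with a developmental explanation, without claiming causation.

6. Experiments will be repeated across seasons with shared reference lines and analysed separately, because stunting ranks can reverse.

7. The traits will be mapped and selected separately, and their loci compared with those for D. Overlap may reflect linkage or pleiotropy. If H yields no reproducible loci, we will map inoculated height without genetic dwarfs and confirm that those loci are absent in controls.

We will take the direction from our own estimates. Evidence for the positive trend is limited to narrow greenhouse conditions, DNA-based relationships may be weaker, and in Brassica crops worse symptoms can accompany greater colonisation.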